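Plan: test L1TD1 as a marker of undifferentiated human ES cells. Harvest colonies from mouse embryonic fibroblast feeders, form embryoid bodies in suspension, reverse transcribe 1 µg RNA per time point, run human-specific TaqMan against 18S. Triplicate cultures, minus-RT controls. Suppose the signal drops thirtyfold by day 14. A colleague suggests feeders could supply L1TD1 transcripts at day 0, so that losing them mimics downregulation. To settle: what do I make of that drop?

For feeders to explain a thirtyfold drop, they would have to supply about 97% of the day 0 signal. They are mouse cells, and the TaqMan assay is human-specific, so their transcripts should not be detected. Fibroblasts are also not expected to express much of this pluripotency-associated gene, and they make up only a minority of a colony harvest.

Feeder RNA could contribute to the 18S signal, since that sequence is highly conserved. This would dilute the normalized L1TD1 value at day 0, so losing feeders would slightly understate the fall.

Thirtyfold is about five PCR cycles, well beyond ordinary assay scatter. With agreeing triplicates and clean minus-RT controls, I can take the drop at face value. L1TD1 is strongly downregulated in the human cells as embryoid bodies differentiate, which supports its use as a marker of undifferentiated ES cells.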